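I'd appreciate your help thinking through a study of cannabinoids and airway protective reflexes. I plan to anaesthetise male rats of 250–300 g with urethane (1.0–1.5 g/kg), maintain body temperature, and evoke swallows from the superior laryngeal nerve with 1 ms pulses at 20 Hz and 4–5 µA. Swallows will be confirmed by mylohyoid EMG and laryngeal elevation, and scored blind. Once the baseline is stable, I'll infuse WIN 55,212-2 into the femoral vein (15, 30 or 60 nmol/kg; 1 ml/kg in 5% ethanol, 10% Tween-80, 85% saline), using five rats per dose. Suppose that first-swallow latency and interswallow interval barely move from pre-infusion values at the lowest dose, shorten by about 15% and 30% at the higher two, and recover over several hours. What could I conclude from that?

A shorter first-swallow latency and shorter intervals under a fixed stimulus both mean that the same nerve input produces swallows more readily. Since each rat is compared with its own baseline, the question is whether anything besides the drug could produce that change after infusion.

The vehicle is one candidate, because ethanol can alter neuronal excitability and Tween-80 can affect blood pressure. However, every group receives the same mixture at 1 ml/kg. To explain the result, it would have to shorten the timings by 15% and 30% in two groups while doing almost nothing in the third. The nearly flat response at 15 nmol/kg thus limits any effect of solvent or infusion volume to a small one. The ethanol dose, roughly 40 mg/kg, is also slight. A vehicle group would document this directly, but is unlikely to change the reading.

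Drift in anaesthetic depth or the effect of repeated stimulation is another candidate. With a common recording schedule, either should also appear at the lowest dose. Urethane gives long, fairly stable anaesthesia, and drift would hardly begin at infusion, scale with dose and then reverse over several hours.

The supported conclusion is that intravenous WIN 55,212-2 reversibly and dose-dependently facilitates swallowing evoked from the superior laryngeal nerve in urethane-anaesthetised male rats, with little effect at 15 nmol/kg and roughly 15% and 30% shortening at 30 and 60 nmol/kg. The experiment does not identify the receptor or site, since the drug is given systemically and activates both CB1 and CB2 receptors, nor does it establish better airway protection in awake animals. Pretreatment with a CB1 antagonist would be the natural next experiment.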